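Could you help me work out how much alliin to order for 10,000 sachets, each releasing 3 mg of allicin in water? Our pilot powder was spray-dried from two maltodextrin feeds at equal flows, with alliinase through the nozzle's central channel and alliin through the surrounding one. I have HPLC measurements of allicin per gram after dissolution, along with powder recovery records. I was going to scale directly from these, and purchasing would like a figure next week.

Scaling straight from that pilot would probably make you buy too much alliin, because your feed arrangement can sacrifice a fifth or more of the attainable allicin. Some substrate reacts during drying, most likely by diffusing into the wet center, where your enzyme remains active longest. Alliinase needs little shelter in maltodextrin under mild conditions.

Repeat the pilot with alliin in the central channel and alliinase surrounding it, keeping the outlet at 50 °C or less. Dissolve the old and new powders, wait an hour, and assay them beside a blend of separately dried ingredients at the same loadings. The new powder should match the blend. This check matters because the advantage is not established across dryers. If fresh enzyme cannot restore the old sample's yield, its missing substrate was already gone.

Then calculate the order. You need 30 g of allicin, and each gram of alliin gives at most 0.46 g, so the theoretical minimum is about 65 g. Divide that by the new pilot's fraction of theoretical yield and by its fractional powder recovery. Use moisture-tight sachets, since humidity also starts the reaction.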